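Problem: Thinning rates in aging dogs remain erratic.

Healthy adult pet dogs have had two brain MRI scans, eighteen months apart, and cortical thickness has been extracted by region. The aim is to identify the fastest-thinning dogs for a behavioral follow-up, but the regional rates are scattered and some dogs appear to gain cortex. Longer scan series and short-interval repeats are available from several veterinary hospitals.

Most people first switch to whole-cortex thickness. However, averaging removes real differences in thinning along with error, and in healthy adult humans it yields roughly a typical region's reliability. Dogs may differ, so check.

For each measure, estimate slope variance S from at least four scans spanning over four years, in percent per year. Estimate E as half the variance of percentage differences between separate-day rescans. Compare S/(S + E/T), where T sums the squared deviations of scan times from their mean. Repeat across hospitals, because rankings travel poorly. Longer follow-up is the likelier cure.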